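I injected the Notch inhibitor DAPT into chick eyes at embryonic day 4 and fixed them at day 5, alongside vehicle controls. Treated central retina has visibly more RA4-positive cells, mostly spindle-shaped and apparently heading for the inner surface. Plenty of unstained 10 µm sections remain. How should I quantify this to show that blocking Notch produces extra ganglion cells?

Most people would start by tallying the RA4-positive spindles, but that total could rise with any increase in neurogenesis. RA4, like neurofilament-M, temporarily marks precursors of all retinal neuron types, and future amacrine and horizontal cells head inward too.

Instead, choose stage-matched sections at a fixed distance, within 50–600 µm, from the optic nerve head. Label them for Islet1 (mouse, initially 1:50), Prox1 (rabbit, 1:5,000) and DAPI. Using thin confocal planes, score nuclei at every depth that have Islet1 and lack Prox1, which leaves out horizontal cells.

Because DAPT can hasten differentiation, add choline acetyltransferase staining and reject positive cells even at day 5, or cross-check with Brn3a. Cholinergic amacrine cells normally become detectable around day 6 and share the Islet1-positive, Prox1-negative profile. Their contribution is unmeasured, so record how many you reject.

Finally, check in both groups that Islet1 does not overlap with AP2α, which reveals many other amacrine cells. Claim extra ganglion cells only if the filtered count rises.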